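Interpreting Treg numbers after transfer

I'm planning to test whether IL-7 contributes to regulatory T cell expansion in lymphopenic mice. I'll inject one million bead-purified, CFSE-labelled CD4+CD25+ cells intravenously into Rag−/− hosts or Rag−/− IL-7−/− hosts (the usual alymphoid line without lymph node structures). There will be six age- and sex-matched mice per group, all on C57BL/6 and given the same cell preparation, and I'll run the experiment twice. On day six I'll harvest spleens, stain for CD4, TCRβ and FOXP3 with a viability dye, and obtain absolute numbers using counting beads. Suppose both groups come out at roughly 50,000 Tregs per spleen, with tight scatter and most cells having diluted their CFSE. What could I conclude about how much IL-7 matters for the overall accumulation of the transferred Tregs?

If this experiment wrongly concluded that IL-7 is dispensable, despite matched cells, tight counts and clear CFSE dilution, the likeliest faulty step would be treating the spleen as the same fraction of the total in both hosts. None of the controls tests that.

Rag−/− mice have small but functional lymph nodes, which transferred Tregs enter and proliferate in. The IL-7-deficient hosts lack those sites, so cells that would have settled there may collect in the spleen. Equal splenic counts could then conceal unequal totals. If Rag−/− nodes held 25,000 to 50,000 Tregs, a rough but plausible figure given Treg homing, the totals would be 75,000 to 100,000 against 50,000. That is enough to change the interpretation. CFSE dilution cannot resolve this, because it shows division without measuring survival or distribution.

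The result would show that Tregs can divide and populate the spleen without host IL-7, but not that overall accumulation is unaffected. The total is probably lower in the IL-7-deficient hosts, by an amount the spleen cannot reveal. Counts should include peripheral and mesenteric nodes where present, and ideally gut, liver and marrow. Since any deficit could reflect missing nodes as well as missing cytokine, the cleaner test is IL-7 blockade versus isotype control in Rag−/− hosts, counting both spleen and nodes.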